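Can a minority supply most of a signal? I've been reading that when virus-like particles are chemically dyed, the less numerous vesicles mixed in with them can capture nearly all the label. Bulk fluorescence then flatters the intended particles. Being outnumbered evidently doesn't stop something from dominating a total.

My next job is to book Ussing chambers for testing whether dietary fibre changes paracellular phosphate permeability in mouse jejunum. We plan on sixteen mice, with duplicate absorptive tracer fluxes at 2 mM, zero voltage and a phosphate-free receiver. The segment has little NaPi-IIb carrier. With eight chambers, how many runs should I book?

Before counting, I notice that we too would assign a pooled signal to its presumed main source, and so overstate it. Tracer arrival is my fluorescence, and the sparse carriers are my vesicles. Permeability would come out high, and a dietary effect on carriers could pass for an effect on junctions, however many replicates I ran.

Even saturated, a weakly expressed carrier can provide much of this flux. Jejunal flux is symmetric at 70 mM but favours absorption at 2 mM. Each piece therefore needs a neighbour with gradient and tracer reversed. I'll check that directions match within each diet, and use reverse flux over concentration if absorption is greater. That means four chambers per mouse and two mice per run, so I'll book eight runs.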